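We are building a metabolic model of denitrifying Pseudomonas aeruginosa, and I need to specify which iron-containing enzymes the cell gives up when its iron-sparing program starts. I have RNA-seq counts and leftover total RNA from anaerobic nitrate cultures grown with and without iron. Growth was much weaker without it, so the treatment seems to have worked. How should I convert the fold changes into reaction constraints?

First measure PrrF and pvdS in the leftover RNA. On nitrate, withholding iron from the recipe tends to arrest growth with little induction of either, even when cellular iron drops. If they are flat, your constraints could describe arrest instead of iron sparing.

In that case, generate new data using calprotectin, whose Fe(II) binding induces both strongly while cells keep multiplying. Use metal-replete medium containing 10 mM nitrate, 5 µM Fe(II) and 1 mM calcium. Seed oxygen-purged, stoppered glass vials at OD600 0.05 from a replete starter, add 10 µM calprotectin or equal buffer, and sample after about 8 hours at 37°C.

The evidence is narrow and other groups' results vary, so compare 0, 10 and 20 µM before sequencing. Take the lowest dose at which PrrF is induced and colony counts keep increasing, and verify feoB and phuR induction.

Base provisional constraints on the ratio of treated to buffer-control expression. Calprotectin also withholds zinc, manganese and nickel, so inspect znuA and mntH2 and avoid assigning every decrease to iron.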